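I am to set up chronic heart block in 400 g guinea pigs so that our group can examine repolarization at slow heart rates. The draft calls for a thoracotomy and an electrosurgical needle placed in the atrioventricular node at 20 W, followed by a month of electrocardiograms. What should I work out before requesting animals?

My main concern is whether the needle will come back out cleanly. In 200 g male Sprague-Dawley rats, it often sticks at 20–25 W and the bleeding kills, though this differs from lab to lab and some get good results. Most of those rats develop four-week block when a polished, blunt 0.8 mm tip merely rests on the heart, clear of the aorta. I can't assume either outcome in guinea pigs, but if their hearts grip a needle likewise, I would lose animals on the table.

I'll therefore start with fresh guinea pig cadaver hearts and our own generator, examining both electrodes for sticking, torn muscle and room beside the aorta. A needle that slips free stays in the running. If it catches, surface contact is my first thing to try. Should the blunt tip crowd the aorta, I'll narrow it, accepting that the lesion might be too small.

Only living animals can show bleeding and block, so next comes a small approved pilot. With every operated animal in the denominator, I'll count fatal first-hour bleeds and block at one month. I'll keep an electrode that passes both, and otherwise change its tip or power.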